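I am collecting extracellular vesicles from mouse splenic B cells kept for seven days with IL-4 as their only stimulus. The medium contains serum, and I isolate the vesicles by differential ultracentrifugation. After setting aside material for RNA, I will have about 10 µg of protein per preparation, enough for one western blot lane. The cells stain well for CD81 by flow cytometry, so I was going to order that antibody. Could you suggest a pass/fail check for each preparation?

Order anti-mouse CD9 instead. The tetraspanins detectable in these vesicles depend on the stimulus, and surface staining does not predict them well. After seven days in IL-4 alone, CD9 blots reliably, while CD81 and CD63 do not. CD81 becomes strong with lipopolysaccharide (LPS), and CD63 with LPS plus IL-4. Your proposed blot could therefore fail good preparations.

1. Test the antibody on a pilot preparation, since this pattern rests on limited, qualitative evidence.
2. Process cell-free medium in parallel, because serum can contribute CD9.
3. Load 10 µg of vesicle protein in non-reducing SDS buffer beside the medium control and cell lysate. Check loading with Ponceau stain.
4. Cut the membrane near 50 kDa. Probe below for CD9 (22–27 kDa) and above for the debris marker calnexin (about 90 kDa).
5. Pass preparations with CD9 clearly above the medium control and no detectable calnexin, provided the lysate shows calnexin.

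If CD9 is missing, run a known positive sample before discarding anything. Passing supports the presence of vesicles but does not guarantee good RNA.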